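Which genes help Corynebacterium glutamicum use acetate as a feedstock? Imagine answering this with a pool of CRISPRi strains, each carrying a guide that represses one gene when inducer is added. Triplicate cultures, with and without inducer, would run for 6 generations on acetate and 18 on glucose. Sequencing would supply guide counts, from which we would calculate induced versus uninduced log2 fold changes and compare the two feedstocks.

Harvest both feedstocks after the same number of generations, or else test proportionality before scaling anything. The arithmetic shows why.

A strain that doubles n times while its culture doubles m times changes its share by 2^(n − m). If its uninduced abundance b represents its starting share, its induced abundance is x = b × 2^(n − m). Its log2 fold change is therefore n − m. Dividing by m removes duration only if n/m stays constant.

In a pooled Streptococcus pneumoniae CRISPRi library, fold changes do not scale this way between 7- and 14-generation conditions. Corynebacterium may or may not share that behavior. If it does, division would leave differences resembling acetate requirements.

So plot the 18-generation values against the 6-generation values, flagging counts near zero. Divide if the line is straight with slope near three. If only flagged guides bend away, keep them as bounds and scale the remainder. Otherwise, sample one medium at both durations, handled alike. A mismatch that vanishes suggests medium or handling and should be left in. One that persists calls for a matched rerun or cyclic LOESS, which aligns samples along smooth curves. LOESS assumes most guides behave alike and can erase real global differences.

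The first version to try, though unvalidated, inverts our equation:

1. Convert to counts per million, average each feedstock's uninduced replicates for b, and drop poorly covered guides.
2. Calculate n = m + log2((x + 0.5)/b).
3. Arrange these values in a guide-by-induced-sample matrix N, and obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess").
4. Rebuild induced counts as b × 2^(n* − m), restore original totals, and round. Keep uninduced counts raw.
5. Replot and fit DESeq2 with ~ condition * exposure. For a slope near one, code exposure as induced/uninduced. Otherwise, use centered, scaled generations of induction, starting from zero for uninduced samples.
6. Test interactions with lfcThreshold=1 and alpha=0.05, in the units of that coding.

Accept correction-dependent genes once individual mutants or a matched screen confirm them.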